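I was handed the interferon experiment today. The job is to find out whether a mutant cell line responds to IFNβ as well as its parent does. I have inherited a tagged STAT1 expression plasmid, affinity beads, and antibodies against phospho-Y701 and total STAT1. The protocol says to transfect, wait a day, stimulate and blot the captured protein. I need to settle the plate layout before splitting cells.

Most people would stimulate both lines and compare bands. But excess STAT1 can be phosphorylated without receptor signaling, so my mutant could look healthy while being defective. That background is thinly documented and varies between labs, so I'll test for it with untreated wells, empty vector and an IFNAR1 knockout. A band persisting in the knockout can't be blamed on transfection-induced type I interferon. For each line, I'll divide treated phospho/total STAT1 by untreated phospho/total STAT1. My verdict will rest on endogenous STAT1 in a parallel, untransfected plate.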